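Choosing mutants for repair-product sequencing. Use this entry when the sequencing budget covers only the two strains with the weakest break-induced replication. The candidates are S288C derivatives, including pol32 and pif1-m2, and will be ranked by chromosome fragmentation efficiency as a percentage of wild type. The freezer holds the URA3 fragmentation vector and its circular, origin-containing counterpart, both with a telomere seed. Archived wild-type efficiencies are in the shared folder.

1. Adopt seed-free pRS416 as the control for the entire panel. The seed-bearing circle needs no repair, yet can yield zero pif1-m2 transformants, making that strain impossible to rank. pRS416 transforms it.
2. Transform each strain in parallel with 100 ng of linearized vector or pRS416, so both counts reflect the same competent cells. Divide vector transformants by pRS416 transformants.
3. Include wild type afresh. Efficiencies shift with the control, so archived values from the other circle would distort the percentages.
4. Express each efficiency relative to this new wild type, and send the lowest two strains for sequencing.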